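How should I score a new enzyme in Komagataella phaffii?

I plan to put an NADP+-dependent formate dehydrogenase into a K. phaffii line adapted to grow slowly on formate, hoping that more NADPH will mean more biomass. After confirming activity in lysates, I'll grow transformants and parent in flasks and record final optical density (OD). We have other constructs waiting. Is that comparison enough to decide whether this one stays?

Best answer: A tie in those flasks could make you throw away a useful enzyme. In evolved Yarrowia lipolytica on formate, oxidative stress hides this kind of enzyme's benefit. Alone it adds no growth, yet final OD roughly doubles with an antioxidant that does nothing for the parent. That is known for one enzyme in one lineage, at low density on 300 mM formate, so in Komagataella it is something to test for.

1. Set up replicate formate cultures of the parent and at least three independent clones, each with and without 10 mg/L butylated hydroxytoluene (BHT). The treated parent is essential.
2. Vortex the BHT in from a 10 g/L acetone stock, and give controls the same amount of acetone.
3. Divide each clone's final OD by the parent's in the same medium. A benefit was hidden if the clones lead with BHT and that ratio rises by more than replicate scatter. If everything improves equally, you have only relieved general stress.
4. Measure reactive oxygen species (ROS) in all groups, since labs differ on whether boosting NADPH raises or lowers them. Stain for 30 minutes with 20 µM dichlorofluorescin diacetate and read fluorescence per OD at 485 nm excitation and 535 nm emission. Use glycerol plus formate if cells are scarce. This tells you whether ROS changes, but not why.

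If BHT neither helps the clones grow nor takes their ROS clearly below the untreated parent's, try different protection, such as six hours of 10 µM menadione in the preculture. If ROS does fall that far and they still don't beat the protected parent, look at enzyme flux, ATP supply and assimilation.

If they win only when protected, keep the construct and overexpress a superoxide dismutase or glutathione reductase (SOD3 and GSR1 each work in Yarrowia). Measure ROS again in the combined strain, and adopt it once dry weight per formate consumed confirms the gain.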